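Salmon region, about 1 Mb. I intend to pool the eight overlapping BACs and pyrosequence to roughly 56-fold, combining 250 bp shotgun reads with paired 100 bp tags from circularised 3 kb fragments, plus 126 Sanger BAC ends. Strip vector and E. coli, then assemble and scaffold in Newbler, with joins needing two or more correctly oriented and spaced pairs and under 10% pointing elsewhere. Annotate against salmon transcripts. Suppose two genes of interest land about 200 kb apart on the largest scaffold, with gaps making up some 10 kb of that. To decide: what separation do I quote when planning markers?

The separation consists of roughly 190 kb of assembled sequence and 10 kb of estimated gaps. A false join between the genes could change it substantially, and salmon repeats offer opportunities for one. However, each join needs multiple consistent pairs with few conflicts, the pool covers only 1 Mb at high depth, and BAC ends add longer-range constraints. A misjoin that survives all of this is unlikely, and the existing BAC-end placements provide a quick check.

Gap sizes are calibrated against pairs lying within contigs, whereas pairs spanning gaps tend to come from longer fragments and cross more repetitive DNA. That error can run in the same direction at every gap, so it need not cancel. It affects only about 5% of the interval, though. A 50% error would shift the total by 5 kb, and even doubling every gap would give only 210 kb, too little to alter marker planning.

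The separation to quote is about 200 kb, noting that some 10 kb is estimated gap and that this is a physical distance in the cloned haplotype. Markers can be planned on that basis, with primers in unique contig sequence away from gap edges.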